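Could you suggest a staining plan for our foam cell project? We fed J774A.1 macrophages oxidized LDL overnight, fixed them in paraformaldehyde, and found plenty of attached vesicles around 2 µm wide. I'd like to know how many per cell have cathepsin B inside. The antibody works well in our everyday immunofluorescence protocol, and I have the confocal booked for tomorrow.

A routine run would probably give you far too few vesicles, because ordinary permeabilization strips them from fixed cells. As little as 0.01% SDS plus 0.004% Triton X-100 can do it. Give your coverslips 8 minutes at room temperature in PBS containing only 0.0015% SDS and 0.0006% Triton, rinse once very gently, and use no detergent thereafter. You may still lose about half, so present your numbers as lower limits. That allowance is rough, and you should check it by counting vesicles per cell under transmitted light before and after staining.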